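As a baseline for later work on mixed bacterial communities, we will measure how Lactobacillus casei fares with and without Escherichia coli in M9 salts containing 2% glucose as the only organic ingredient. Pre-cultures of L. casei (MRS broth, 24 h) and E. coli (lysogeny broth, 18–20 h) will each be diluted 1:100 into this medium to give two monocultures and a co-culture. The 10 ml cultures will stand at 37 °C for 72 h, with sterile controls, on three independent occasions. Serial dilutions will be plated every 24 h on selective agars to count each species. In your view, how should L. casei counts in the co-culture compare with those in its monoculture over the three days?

M9 with glucose supports E. coli, which makes its own amino acids and vitamins, whereas L. casei needs several supplied. Alone, L. casei should manage at most a few divisions on carried-over MRS, then stall or decline. Growing E. coli can release nutrients through leakage and lysis, and L. casei tolerates the accompanying acidification well.

Could broth arriving with the E. coli mimic this support? It adds only 1% of already spent medium, which the growing E. coli also consumes, and both cultures share the MRS carryover. Any boost should be small and brief. I would therefore expect higher L. casei counts in co-culture, most clearly at 48–72 h.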